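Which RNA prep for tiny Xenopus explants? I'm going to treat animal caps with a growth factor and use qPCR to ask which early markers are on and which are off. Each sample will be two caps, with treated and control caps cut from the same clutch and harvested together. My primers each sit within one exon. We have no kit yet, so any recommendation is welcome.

Best answer: Clutch variation is what people usually warn about, but your matched siblings cover it. Look instead at your need for a trustworthy zero. An on-or-off call fails whenever something other than the target can trigger the detector, since even a mostly successful cleanup may leave enough to turn "off" into "low".

For you, that something is genomic DNA, which carries every marker whether or not it is transcribed. Untreated caps could appear to have begun differentiating.

The nearest guidance I know comes from small zebrafish embryo preps. There, the RNeasy Plus Micro gDNA Eliminator column is nearly sufficient by itself, while the RNAqueous Micro DNase is not, and a second round of digestion still leaves some DNA. The cause is unknown, so don't take it as a rule about columns, or as proven for frogs.

Begin with RNeasy on about five trial samples of two caps each. Put 2 ng of each into qPCR with no reverse transcription, and include no-template wells. Test a marker gene and a Xenopus multicopy repeat, since the repeat should reveal DNA too sparse for the marker. A faint repeat alone is tolerable. If the marker amplifies, add a heat-labile double-strand-specific DNase and repeat the test.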